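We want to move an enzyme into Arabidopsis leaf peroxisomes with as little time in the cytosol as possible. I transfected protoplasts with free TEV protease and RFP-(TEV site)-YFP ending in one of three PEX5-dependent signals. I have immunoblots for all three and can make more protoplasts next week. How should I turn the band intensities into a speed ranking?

Base the ranking on confocal images of next week's protoplasts. Peroxisomes admit folded complexes, so bound protease may follow the reporter inside and keep cutting, making very different signals look alike on blots. Only cutting before entry strands RFP in the cytosol.

Select cells with comparable reporter and protease expression, and find peroxisomes by YFP. Subtract background, then divide mean peroxisomal RFP by mean cytosolic RFP. Given similar peroxisomal volume fractions, the highest ratio marks the fastest signal. The evidence comes from yeast, so confirm that your YFP stays punctate and that RFP is punctate without protease.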